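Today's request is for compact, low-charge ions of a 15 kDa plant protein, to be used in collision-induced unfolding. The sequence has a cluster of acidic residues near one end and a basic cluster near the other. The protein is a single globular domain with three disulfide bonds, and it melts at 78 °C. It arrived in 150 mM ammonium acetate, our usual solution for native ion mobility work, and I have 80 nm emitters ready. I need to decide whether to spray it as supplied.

The charged ends make me pause. When a disordered chain is held compact by attraction between opposite charges, even ammonium acetate can screen that attraction and shift the ions towards higher charge and extended shapes. That would call for low ionic strength.

This protein, however, is a stable, disulfide-bonded globule. Its fold sets its size, so there is no loose chain for this much salt to release. I will spray it in the 150 mM ammonium acetate as usual, keep the source gentle, and select an intense, low-charge ion with compact mobility.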